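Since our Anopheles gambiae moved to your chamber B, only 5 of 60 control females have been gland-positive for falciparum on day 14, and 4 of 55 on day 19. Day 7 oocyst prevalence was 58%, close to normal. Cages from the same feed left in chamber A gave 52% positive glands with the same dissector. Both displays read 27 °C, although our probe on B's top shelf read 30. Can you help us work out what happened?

My best bet is that chamber B runs too hot. In laboratory Anopheles gambiae, nearly all females with falciparum oocysts become gland-positive at 27 °C, but that share falls steeply above about 28 °C, so a steady 30 °C could explain the whole gap. Dividing gland by oocyst prevalence gives about 14% in B against 90% in A, assuming both started at 58%. The chamber A cages clear the feed and dissector. Warmth speeds the parasites that succeed, so with no rise by day 19, waiting is unlikely to help.

Move infected cages to A for now. Check your probe against a reference thermometer, then log temperature and humidity for 48 to 72 hours inside cages on B's top, middle and bottom shelves, with one logger in A. A hot top shelf suggests lamps or poor circulation, whereas uniform heat suggests a faulty sensor or calibration. Aim for a measured 26 to 27 °C and 70 to 80% humidity.

If females remain, examine midguts and glands from 15 to 20 per chamber. Small, degenerate or unburst oocysts in B support failed maturation, which day 7 prevalence would miss, though failed oocysts may also be cleared. Compare mortality too, since dry air or dried sugar pads could be killing heavily infected females, though that is unlikely to explain the whole gap.

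After correcting B, split one feed between the chambers, swap a cage each way on day 7, and dissect on day 14. This tests the repair and shows when any remaining damage occurs. If B still fails at a verified 27 °C, ask about recent cleaning or insecticide use.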